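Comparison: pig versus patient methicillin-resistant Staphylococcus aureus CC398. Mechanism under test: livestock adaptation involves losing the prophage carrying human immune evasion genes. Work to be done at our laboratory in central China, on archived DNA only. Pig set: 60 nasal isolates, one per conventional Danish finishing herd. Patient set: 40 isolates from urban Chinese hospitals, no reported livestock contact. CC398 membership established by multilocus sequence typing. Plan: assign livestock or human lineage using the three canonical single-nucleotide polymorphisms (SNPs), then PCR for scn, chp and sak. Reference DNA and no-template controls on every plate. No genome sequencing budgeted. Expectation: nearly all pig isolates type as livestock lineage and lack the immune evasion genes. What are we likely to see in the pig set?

If the pig isolates belong to the livestock lineage and lack the prophage, they should carry the livestock SNP alleles and be negative for scn, chp and sak. What needs examining is whether this collection might differ from that pattern, or appear to fit it falsely.

Geography is the first consideration. Pig MRSA in China is often CC9, and human-associated CC398 circulates in Chinese hospitals. However, these pig isolates come from Denmark and are already confirmed as CC398, so the laboratory's location has no bearing on their ancestry. Conventional Danish herds are a core reservoir of the livestock lineage, which is the population the three SNPs were chosen to distinguish. Taking one isolate per herd also prevents an unusual farm from dominating the set.

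Livestock-lineage strains can regain the prophage, and people can introduce human strains into herds. Either could produce an occasional exception. However, the immune evasion proteins act mainly on human targets and offer little advantage in pigs, so there is no evident pressure to spread them across many herds. Because lineage is assigned independently of gene content, a livestock isolate that had regained the genes would still be classified correctly.

The likeliest route to a falsely reassuring result is degraded archived DNA, which would make all three genes appear absent. Yet the same extracts must yield SNP calls, so a failed extract would show up as untypeable. Reference DNA checks that the reactions work, and no-template controls check for reagent contamination. Primer mismatches are unlikely to hide all three genes at once. Sequencing is thus unnecessary for establishing this pattern, although the pattern alone would not prove that prophage loss caused adaptation.

The expectation is sound. Nearly all of the 60 pig isolates, and possibly every one, should type as livestock lineage and lack scn, chp and sak. The work should go ahead as planned.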